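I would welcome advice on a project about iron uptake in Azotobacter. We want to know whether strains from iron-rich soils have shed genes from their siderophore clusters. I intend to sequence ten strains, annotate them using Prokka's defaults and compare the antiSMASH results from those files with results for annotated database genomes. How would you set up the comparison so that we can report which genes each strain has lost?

Start every genome, database entries included, from unannotated DNA: `antismash --taxon bacteria --genefinding-tool prodigal --output-dir az1 az1.fasta`. With its defaults, Prokka leaves out a coding sequence whenever a predicted tRNA overlaps it on either strand. Feeding that annotation to antiSMASH makes a retained gene look shed, and downloaded annotations can share the fault. Line up the freshly called genes by protein similarity and neighbourhood, counting those with close homologues as present even if Prokka omitted them. Report as absent only the genes that a tblastn search also fails to find.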